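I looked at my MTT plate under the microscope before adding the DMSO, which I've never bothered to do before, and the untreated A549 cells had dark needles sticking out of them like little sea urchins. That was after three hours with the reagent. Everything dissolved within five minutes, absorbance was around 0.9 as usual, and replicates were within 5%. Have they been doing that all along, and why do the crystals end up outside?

Yes, almost certainly. Those needles are MTT formazan, and the sea urchin look is normal after three hours. With an absorbance of 0.9, quick dissolution and replicates within 5%, there's nothing to change.

Cells take up the soluble yellow MTT and reduce it internally, largely using NADH and NADPH. The resulting formazan is insoluble in water, so it first collects as dark granules in vesicles and lipid droplets. The usual explanation for the needles is that cells then export it by exocytosis, and crystals grow at the surface as more arrives. The details are debated, and growing crystals may also push through the membrane. Either way, DMSO dissolves the formazan both inside and outside, so it all gets counted.

Surface crystals can come loose, so keep removing the medium gently, with the tip against the wall of the well.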